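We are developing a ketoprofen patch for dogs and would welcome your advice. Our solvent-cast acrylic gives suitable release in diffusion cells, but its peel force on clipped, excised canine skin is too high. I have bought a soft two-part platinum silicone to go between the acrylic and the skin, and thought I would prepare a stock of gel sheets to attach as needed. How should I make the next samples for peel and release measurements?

A peel test measures whichever interface gives way first. Cured silicone gel can cling so lightly to acrylic that a pleasingly low force simply means the gel was left on the skin. Skip the stock sheets and crosslink the silicone on top of the ketoprofen layer, where it can flow into close contact while still fluid.

Begin by oven-drying an even matrix to under 1% residual solvent. Cool it and secure it to a flat carrier. Mix and degas the silicone as its supplier directs, then promptly spread 15–20 mg/cm². Both dryness and depth help it cure fully, so regard 10 mg/cm² as the doubtful lower edge. Try 80 °C for 20 minutes, and add the liner afterward.

Examine the skin after every peel, accepting the force only when both layers leave together. If you find gel, revisit solvent content, coat weight and oven conditions.

This advice rests on one adhesive pair carrying a different drug. Make a small piece first to establish that your formulation permits curing, then repeat the ketoprofen assay and diffusion measurements.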